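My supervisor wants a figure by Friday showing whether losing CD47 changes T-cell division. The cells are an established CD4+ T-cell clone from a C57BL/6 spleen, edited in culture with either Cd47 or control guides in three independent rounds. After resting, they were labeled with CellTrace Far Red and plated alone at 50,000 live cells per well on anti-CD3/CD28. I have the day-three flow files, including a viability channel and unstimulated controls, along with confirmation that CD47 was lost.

These profiles arise because each dividing cell shares its dye between its daughters, giving peaks at successive halvings of brightness. The dye says nothing about lineage, so I should consider what else could be in the wells.

That would be a real concern with pan-T preparations from knockout and wild-type spleens. Depletion through CD49b, CD11b and B220 leaves immature NK cells behind, and CD47-deficient animals supply more of them. They then divide alongside the T cells, which is why such experiments need CD3, CD4, CD8 and NK1.1 staining at both ends.

My cells, however, all descend from one T-cell clone, and CD47 was removed in the dish. Nothing else was plated, so neither arm has a source of NK cells. Equal live counts really were equal T-cell counts.

I'll do the ordinary analysis with the files I have. I'll gate live singlets, place the undivided boundary using each arm's unstimulated control, and calculate the divided fraction. The figure will show edited and control values paired by editing round.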